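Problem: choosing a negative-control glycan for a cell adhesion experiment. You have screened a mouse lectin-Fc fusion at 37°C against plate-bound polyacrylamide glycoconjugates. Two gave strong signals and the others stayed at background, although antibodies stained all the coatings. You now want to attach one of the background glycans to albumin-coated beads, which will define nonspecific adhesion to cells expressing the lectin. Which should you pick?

A plate signal reflects the glycan together with its presentation, including carrier, spacer and density. Your blank glycan could therefore bind on albumin, and you would subtract real adhesion as background. Staining shows only that the sugar is there. Qualify the control before making beads.

1. Obtain your shortlist on polyacrylamide and human serum albumin, noting spacers, core sugars and loading.
2. Coat both at about 10 µg/ml, verify coating, and include bare carriers and a known binder.
3. Titrate the fusion at 37°C and 4°C, since weak binding may appear only in the cold. Subtract each carrier's own background.
4. Test cells transfected with the relevant glycosyltransferase beside empty-vector cells. Their mixed glycans make this supporting evidence only.

Pick a glycan that stays blank on both carriers at both temperatures, with working controls and no contradiction from cells. Specific binding on either carrier disqualifies it, and a single-carrier negative is unresolved. Direct evidence for carrier effects is sparse, so let these paired wells show whether your lectin is affected.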